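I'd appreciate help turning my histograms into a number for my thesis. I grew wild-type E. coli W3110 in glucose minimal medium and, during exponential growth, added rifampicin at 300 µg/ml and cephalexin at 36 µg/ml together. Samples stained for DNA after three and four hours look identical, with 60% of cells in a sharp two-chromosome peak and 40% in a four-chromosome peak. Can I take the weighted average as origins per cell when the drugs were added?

Yes, you can. The time to distrust that average is when chloramphenicol has been used to stop initiation. It shuts down translation quickly but allows origins to fire for longer, so even sharp peaks provide only an upper bound. That effect varies between laboratories, and anyone switching drugs should check it on a split culture. You used rifampicin, which is already the preferred reference, and cephalexin went in at the same moment to prevent division.

Your matching three-hour and four-hour histograms, with their discrete peaks, indicate that the forks have finished. A wild-type strain also gives no reason to expect the excessive DnaA activity that can defeat rifampicin.

Go ahead and multiply each chromosome number by the fraction of cells carrying it, then add: 2 × 0.60 + 4 × 0.40 = 2.8 origins per cell. Do the same for each independent culture and report the mean and spread, with no correction. In your methods, give the medium, temperature, drug concentrations and incubation time, and state the usual assumption that rifampicin stopped initiation promptly.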